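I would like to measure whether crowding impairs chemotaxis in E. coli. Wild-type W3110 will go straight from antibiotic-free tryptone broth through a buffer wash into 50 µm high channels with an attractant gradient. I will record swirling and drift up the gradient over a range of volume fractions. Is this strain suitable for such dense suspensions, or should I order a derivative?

Your strain is suitable. The Δflu derivative, which lacks Antigen 43, is the starting choice when cephalexin is used to compare cell lengths, since that drug can make the parent clump much more. Your cultures never meet the antibiotic, and deleting flu changes little about chemotaxis or collective motion in untreated W3110.

Make a dilution series from one washed stock, hold the gradient and recording delay constant, and measure drift and swirling at each volume fraction. Repeat with independent cultures, and go ahead with the wild type.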